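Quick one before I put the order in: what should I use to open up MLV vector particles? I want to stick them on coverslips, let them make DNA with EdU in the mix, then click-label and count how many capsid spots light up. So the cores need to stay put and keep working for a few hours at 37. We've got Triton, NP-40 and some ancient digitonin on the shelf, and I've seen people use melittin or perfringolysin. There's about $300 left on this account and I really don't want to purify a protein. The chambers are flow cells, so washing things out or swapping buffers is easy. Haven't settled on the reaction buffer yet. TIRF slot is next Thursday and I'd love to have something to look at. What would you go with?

I'd order synthetic melittin, which should fit your budget and avoids the phospholipase in venom preparations. Triton and NP-40 risk destabilizing cores, old digitonin is unreliable, and perfringolysin is usually pricier. Get ATP as well, since with only dNTPs and IP6, MLV cores can stay intact yet make little DNA.

Bind particles to polylysine-coated glass, block with BSA, try 3, 6 and 12 µg/mL melittin for 10 minutes, then wash. Start with 20 mM Tris pH 7.8, 100 mM KCl, 3 mM MgCl2 and 6.7 mM neutralized ATP, with 50 µM IP6 throughout for capsid stability.

Order EdUTP too, because RT can't use EdU itself. Try 10 µM with 30 µM dTTP and 40 µM of each other dNTP. Fix, click, then stain capsid.

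Pilot it before Thursday with a no-dNTP control, and with and without ATP, since the need may vary with buffer. If shipping slips, try a brief pulse of 0.01 to 0.02% Triton.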